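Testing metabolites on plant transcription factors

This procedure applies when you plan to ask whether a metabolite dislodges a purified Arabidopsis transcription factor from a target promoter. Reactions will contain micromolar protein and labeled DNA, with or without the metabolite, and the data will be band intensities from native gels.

1. Include unrelated DNA of similar length at equal input, with and without metabolite. Free probe alone can mislead, as with archaeal Csa3, which precipitates DNA and yields more free probe with ligand while its complex persists.
2. Divide free, complex, well and smear signals by the DNA-only total, so missing material shows as a shortfall.
3. Accept release if binding is specific, wells are clear, signal is conserved and lost complex explains the gain.
4. Otherwise, test solubility. Wherever precipitate forms, claim release only if the metabolite weakens affinity in cleared solution.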